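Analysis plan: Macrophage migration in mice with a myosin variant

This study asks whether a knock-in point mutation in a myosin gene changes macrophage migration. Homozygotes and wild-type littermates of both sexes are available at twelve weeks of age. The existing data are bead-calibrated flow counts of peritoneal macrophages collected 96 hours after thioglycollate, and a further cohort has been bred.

Declaring migration normal from matching 96-hour counts could be a false negative, because reduced entry and reduced departure may cancel. That mechanism remains unconfirmed, so we will measure two more direct endpoints.

**Stimulated exit.** At 96 hours, each genotype will be randomized to intraperitoneal lipopolysaccharide (LPS, 1.25 µg in 250 µL) or PBS, with lavage four hours later. Natural-log live macrophage counts will be modeled on genotype, treatment, and their interaction. The exponentiated interaction, Q, compares mutant with wild-type retention. A pilot must show clear wild-type depletion and will supply the log-scale standard deviation, s. Each arm will contain about 32s²/(ln Q)² mice for 80% power at the target Q.

**Transwell migration.** This assay will proceed irrespective of any count. LPS-naive cells will migrate for 18 hours with or without 10 ng/mL MCP-1, and each condition will be compared without baseline normalization.

**Decision.** Altered migration requires a Q interval excluding 1 and a concordant transwell result. Normal migration requires both assays' intervals to meet preregistered equivalence margins. Other outcomes will be reported as inconclusive or assay-specific.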